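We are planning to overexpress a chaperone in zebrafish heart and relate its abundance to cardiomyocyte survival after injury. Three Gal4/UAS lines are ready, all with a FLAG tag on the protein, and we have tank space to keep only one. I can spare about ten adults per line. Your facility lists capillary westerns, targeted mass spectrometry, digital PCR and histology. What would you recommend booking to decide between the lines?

Book histology, specifically anti-FLAG immunofluorescence with a cardiomyocyte marker. Gal4/UAS lines often become mosaic through UAS silencing, especially in adults. The other three methods average across the heart, so they cannot distinguish moderate expression everywhere from high expression in a few cells, which matters when survival is decided cell by cell.

1. Take six uninjured adults per line, matched for age and including both sexes, plus two driver-only fish for background.
2. Fix hearts in 4% paraformaldehyde overnight at 4°C and cut 10 µm cryosections.
3. Stain for FLAG, a marker such as Mef2 or MF20, and DAPI. Image at least three spaced sections per heart with identical settings.
4. Score the fraction of cardiomyocytes that are positive, their intensity and the variation between fish, paying attention to the region you will injure.

Keep the line with the most uniform, reproducible expression and normal heart structure, even if it is not the brightest. Snap-freeze the other four ventricles per line individually, so a capillary western can confirm full-length protein and break a tie.

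If all three are patchy, keep the most consistent one and compare positive with negative cells within each injured heart. Freeze sperm from the other lines before culling, and recheck FLAG each generation, as silencing can progress.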